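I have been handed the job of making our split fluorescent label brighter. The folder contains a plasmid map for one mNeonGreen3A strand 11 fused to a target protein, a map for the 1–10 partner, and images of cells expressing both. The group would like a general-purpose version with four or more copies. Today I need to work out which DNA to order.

Pasting in the whole strand four times would buy me very little signal, probably because the copies associate through hydrophobic residues. That mechanism is only predicted, so I need alternatives to measure. I will end each repeat at residue 13, losing the unnecessary aspartate and two methionines, then append either one or two aspartates. I will try both endings with phenylalanine or tyrosine at position 12, keeping glycine-serine spacers and a folded fusion partner. Single tags could all look fine, so I will choose by expression-normalized array brightness, with the native array alongside.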